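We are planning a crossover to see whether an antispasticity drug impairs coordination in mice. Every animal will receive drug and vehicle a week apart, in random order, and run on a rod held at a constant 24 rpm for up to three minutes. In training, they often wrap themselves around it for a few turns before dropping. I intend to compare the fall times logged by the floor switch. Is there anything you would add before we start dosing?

Add a camera. A drug that lowers muscle tone could shorten clinging without changing stepping, and your switch cannot distinguish these. Ending runs at the first turn would conceal that effect.

Let runs continue to the fall or limit, timing the first complete passive turn and counting all turns. Split each duration at that first turn, treating runs without one as all walking. Compare drug with vehicle within mice for both portions and the count. Lost walking time supports incoordination. Losses only afterward point toward holding ability or motivation, so follow up with grip testing.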